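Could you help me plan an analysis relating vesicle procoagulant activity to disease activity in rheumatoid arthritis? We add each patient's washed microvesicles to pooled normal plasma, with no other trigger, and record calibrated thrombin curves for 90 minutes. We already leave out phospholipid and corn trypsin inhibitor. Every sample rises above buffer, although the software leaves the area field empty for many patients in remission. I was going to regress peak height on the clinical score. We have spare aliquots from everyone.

Remeasure before fitting the regression. Empty areas suggest unfinished curves, caused by tissue factor pathway inhibitor damping weak vesicles. Their peaks are inflated and poorly repeatable, while dropping them removes your low end. Either choice distorts the slope.

Collect a pool in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, to keep blanks flat. Incubate it, including calibrator plasma, with antibodies blocking the inhibitor for 15 minutes at 37°C, titrating from 100 µg/mL. Keep both omissions. Once treated blanks stay flat and remission curves finish, rerun everyone and regress those peaks.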